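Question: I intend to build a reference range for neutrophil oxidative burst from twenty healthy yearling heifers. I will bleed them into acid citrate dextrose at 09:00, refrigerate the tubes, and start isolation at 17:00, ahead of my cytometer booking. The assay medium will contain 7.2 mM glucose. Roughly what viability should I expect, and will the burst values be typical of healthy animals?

Best answer: Your specimens spend eight hours cooled but still active. Under those conditions, internal reactions carry on, and the measurement increasingly describes their products. Even frozen water extracts of dried blood can gain the metabolite NAD+, probably through surviving enzymes, so that a deficient sample could look normal.

In your tubes, the continuing reaction is apoptosis. Burst is known to be lower from six hours onward, so your range will sit too low, and an impaired heifer tested promptly might later pass as healthy.

Expect many preparations to fall below 80% viability. Refrigerated bovine neutrophils average about 90% up to three hours but only around 80% by six, and changing to EDTA gains nothing. Move the booking or the bleeding so that isolation starts within three hours of the first animal, counting transport and handover. Log each delay, and score as viable only neutrophils negative for both annexin V and propidium iodide, since dye exclusion alone misses early apoptosis.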